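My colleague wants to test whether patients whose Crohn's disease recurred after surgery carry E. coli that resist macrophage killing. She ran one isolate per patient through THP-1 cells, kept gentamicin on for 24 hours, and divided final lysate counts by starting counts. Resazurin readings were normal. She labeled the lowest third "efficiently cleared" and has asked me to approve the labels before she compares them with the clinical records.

Measure how many bacteria leave the cells alive before using these labels. Gentamicin kills those that leave, so her bottom third may mix cleared isolates with frequent leavers. That could hide an association with recurrence or give one the wrong explanation. Resazurin can stay normal while scattered macrophages die and expel bacteria.

She should rerun the panel with baseline lysates (L0) and several harvests. Two hours ahead of each, she should wash twice, plate the second wash, and switch to medium without antibiotic. At harvest, she should plate the complete supernatant (S) and the matching lysate (L).

Each isolate also needs a growth control, or a quick divider will pass for a frequent leaver. Timed colony counts of macrophage-free supernatant will serve, whereas optical density is too insensitive. Any rise within two hours calls for a shorter collection.

The clinical comparison should use both L/L0 and S/(S+L), withholding "cleared" from isolates with high release. If release is uniformly low, her original ordering stands. Whether such release also occurs in gut tissue remains unestablished.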